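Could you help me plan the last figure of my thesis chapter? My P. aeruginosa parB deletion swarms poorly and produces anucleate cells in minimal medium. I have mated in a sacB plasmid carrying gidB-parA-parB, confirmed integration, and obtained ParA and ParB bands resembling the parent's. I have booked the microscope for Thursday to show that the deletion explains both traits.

Thursday's images alone could wrongly suggest that your deletion is not responsible. Integrants can retain segregation and motility defects despite parental-looking bands, so base the figure on a repaired locus.

First, plate on sucrose to select plasmid excision. Next, identify clones with only the wild-type region by PCR and sequencing. Finally, score swarming and anucleate cells in parent, deletion, integrant and revertant under matched conditions. This also checks your integrant, since the evidence for such failures is narrow. Suspect a second mutation mainly if the verified revertant stays defective.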